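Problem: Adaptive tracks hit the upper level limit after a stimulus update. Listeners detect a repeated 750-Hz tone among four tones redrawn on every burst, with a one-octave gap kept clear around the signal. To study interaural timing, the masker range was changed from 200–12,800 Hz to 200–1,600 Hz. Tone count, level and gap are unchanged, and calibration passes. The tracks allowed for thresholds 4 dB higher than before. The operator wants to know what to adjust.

Tracks like these arise when listeners can no longer hear the signal as separate from the masker. Widely scattered tones are easy for many people to ignore, but confining them to three octaves around the signal largely removes that advantage, even with the gap intact. The density calculation, 10 log10(5/2) = 4 dB, counts only energy.

Reset starting levels and limits for a rise of about 20 dB, within safe exposure limits. That figure rests on limited evidence, so check it by measuring thresholds with the same tone count, level and timing, but with the tones within a third of an octave of 750 Hz. Use this as your first estimate of the new co-located threshold.

Express thresholds relative to quiet. Expect the best listeners to worsen most and the group to become more alike. Interleave both ranges in the same people, adding a condition matched in tones per octave. Calculate spatial release as co-located minus separated threshold within each range, and check whether small release merely reflects a baseline already near quiet.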